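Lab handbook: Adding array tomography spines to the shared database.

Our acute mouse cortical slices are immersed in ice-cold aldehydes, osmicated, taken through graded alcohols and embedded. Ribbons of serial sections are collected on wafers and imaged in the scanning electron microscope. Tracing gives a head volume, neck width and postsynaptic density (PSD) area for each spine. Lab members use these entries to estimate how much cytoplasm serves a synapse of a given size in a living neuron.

1. Keep head and PSD factors in separate columns. Our processing can nearly halve head volume yet spare the PSD, so raw entries understate cytoplasm per synapse, and a global factor oversizes synapses.

2. For each protocol, high-pressure freeze and freeze-substitute fresh tissue from the same animals. Match layer, resin and orientation so that differences reflect processing.

3. Trace roughly 300 random single-section profiles per condition, because both sets must be sampled alike. Find the multiplier k on fixed head areas that minimizes χ² between the distributions, and assess curved PSD lengths independently.

4. Multiply head diameters by √k and volumes by (√k)³, assuming isotropic shrinkage. Pending calibration, enter 1.22 and 1.81, with 1 for PSDs.

5. Exclude necks and perfusion-fixed material from these defaults, since neither necessarily changes the same way.

6. Check that the distributions overlap throughout and that animals agree. Evidence for the defaults is thin, and other labs' findings are mixed.

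7. Retain the raw values so that users can test whether their conclusions depend on the correction.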